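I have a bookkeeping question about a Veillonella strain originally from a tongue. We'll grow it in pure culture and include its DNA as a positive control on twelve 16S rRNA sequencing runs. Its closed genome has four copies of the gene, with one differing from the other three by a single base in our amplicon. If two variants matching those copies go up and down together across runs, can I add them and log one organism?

Yes, add them. The worry about combining synchronized variants comes from mixed communities. In human tongue samples, some variants from different families move almost identically, and combining them on that basis would very likely hide an organism. Your tube holds DNA from one pure strain, and its finished genome already accounts for both sequences, so their origin is settled independently of their correlation. Sum the two rows for each run and enter a single Veillonella strain in the control log.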